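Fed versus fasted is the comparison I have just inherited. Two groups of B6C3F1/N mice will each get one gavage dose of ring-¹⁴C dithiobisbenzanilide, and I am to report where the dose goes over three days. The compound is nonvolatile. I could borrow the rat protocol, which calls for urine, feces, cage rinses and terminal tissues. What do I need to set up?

I need to catch their breath too. These mice exhale a few percent of an oral dose of this compound as CO₂, although rats exhale almost none. Borrowing the rat protocol would leave my recovery and absorption figures low. The parent's lack of volatility doesn't carry over to its metabolites.

I'll house each mouse in its own glass chamber and pull the air through two isopropanol traps, then two of 1 N NaOH, on wet ice. Both groups get traps for all 72 hours, and those scintillation counts go into each animal's total.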